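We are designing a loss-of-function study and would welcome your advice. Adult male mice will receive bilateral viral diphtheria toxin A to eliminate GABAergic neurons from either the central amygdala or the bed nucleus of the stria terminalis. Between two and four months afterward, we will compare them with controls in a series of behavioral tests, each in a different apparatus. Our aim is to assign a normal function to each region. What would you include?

Your testing window opens when essentially all the ablated mice will have epilepsy. Either lesion produces recurrent seizures in a large minority by one month and in nearly everyone by two, and you should expect to lose more than a third by four. Attacks are sporadic and favor unfamiliar settings, so every new apparatus invites one. A straightforward group comparison would mix the loss of the region's function with the effects of epilepsy, whether the seizures stem from lost feedback inhibition in the posterior basolateral amygdala or merely travel through it.

Begin by filming all groups through a fresh-cage transfer at two months, and whenever you would ordinarily test. Keep the scorer blind and use the modified Racine scale, giving 1 for facial movements, 2 for head nodding, 3 for clonus of one forelimb, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Review unexplained deaths alongside the scores. A mouse with a normal video may still seize subtly or at other times.

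Where seizure signs or unaccountable immobility turn up, my first choice would be synchronized video and EEG during the actual tests, transfer included, in a subset of every group. Frontal and parietal skull screws with a cerebellar reference, sampled at 1 kHz, pick up these seizures. Match each immobile bout to its trace and look for epileptiform discharges, as well as the high-amplitude bursts and subsequent flattening of a generalized seizure.

Then analyze behavior twice, once with everything and once omitting seizures and recovery. Chronic epilepsy could contribute even to the second result, so describe findings in seizing animals as effects of an ablation that also causes epilepsy.

Testing sooner or inhibiting the cells acutely and reversibly may get you closer to normal function, though either might bring seizures of its own. For your aim, I would add an acute inhibition cohort and record its EEG as well.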